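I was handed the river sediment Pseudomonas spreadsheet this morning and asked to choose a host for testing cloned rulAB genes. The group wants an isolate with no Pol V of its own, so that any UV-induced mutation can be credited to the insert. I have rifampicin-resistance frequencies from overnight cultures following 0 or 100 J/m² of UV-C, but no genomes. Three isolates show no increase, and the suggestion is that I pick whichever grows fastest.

My choice depends on those negatives meaning that Pol V is absent, and I can't infer that. The dose may have killed the cells that would have become mutants. Even strains carrying several rulAB operons can be UV-sensitive, so I could end up choosing a host full of the very activity we want to exclude.

I need low-dose results before cloning. I'll distribute independent mid-exponential cultures over 0, 2, 5, 10, 20 and 100 J/m², with identical medium, density and depth, beside controls that have and lack Pol V. I'll plate for survival right away, regrow overnight in the dark, and work out resistant over viable counts. Induction is each dose's median over the unexposed median, checked by corrected rank tests. The evidence behind that range is slim, so I'll go below 2 if it gives the peak or kills heavily.

Strong responders come off my shortlist. A modest response is ambiguous, since that can happen without Pol V. I'll sequence the remaining candidates, delete any native copies, and compare insert with empty vector at doses the host survives well.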